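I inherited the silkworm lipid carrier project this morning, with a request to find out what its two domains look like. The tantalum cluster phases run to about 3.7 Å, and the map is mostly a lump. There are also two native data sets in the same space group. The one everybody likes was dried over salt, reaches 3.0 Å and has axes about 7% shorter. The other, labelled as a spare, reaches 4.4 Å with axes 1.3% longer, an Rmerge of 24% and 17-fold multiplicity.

Averaging between crystals could help, but what does it need? The density must match inside my mask, and my starting operator must be nearly right. The dried crystal promises neither. It has lost a fifth of its volume, the domains may have swung, and I cannot define separate operators from a lump.

So the spare goes first. Its Rpim is about 24%/√16, or 6%, which is respectable if the outer-shell I/σ holds up. I will density-modify, mask whatever helices I can place, match the indexing and give DMMULTI the spare's amplitudes and sigmas, refining from near identity. I am hoping for connected secondary structure rather than side chains.

Then I will carve out each domain's averaged density and run separate molecular-replacement searches against the 3.0 Å set, letting each find its own position. A marginal hit must adjoin the convincing one. Full building waits until the combined phases make both domains readable, with Rfree as the check.

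This ordering has little evidence behind it, so I will keep the unaveraged map for comparison.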